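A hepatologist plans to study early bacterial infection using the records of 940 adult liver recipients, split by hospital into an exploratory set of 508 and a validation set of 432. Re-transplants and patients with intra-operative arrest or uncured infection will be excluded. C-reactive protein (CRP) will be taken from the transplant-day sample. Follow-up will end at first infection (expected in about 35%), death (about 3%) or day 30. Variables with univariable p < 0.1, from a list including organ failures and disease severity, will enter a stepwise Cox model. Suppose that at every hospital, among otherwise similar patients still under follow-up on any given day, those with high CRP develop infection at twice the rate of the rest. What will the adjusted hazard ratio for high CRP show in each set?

I'll start with the CRP value. It is measured on transplant day, before follow-up, so patients don't have to survive for any period to be classed as high. It may partly reflect organ failure or disease severity, but the doubling is stipulated among otherwise similar patients, and it holds at every hospital, so splitting by hospital preserves it.

Each patient then leaves follow-up through infection, death or reaching day 30. Could censoring the deaths distort the result? Those patients can no longer become infected, which matters when estimating cumulative incidence. But Cox regression compares infection rates among people still under follow-up each day, and that cause-specific rate is exactly what is said to double. Censoring deaths is therefore appropriate. With about 3% dying against 35% infected, even the effect on absolute risk would be small.

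Next I follow CRP into variable selection, where it or a confounder could be left behind. I expect about 178 infections in the exploratory set and 151 in the validation set. If the high and low groups are reasonably balanced, the standard error of the log hazard ratio is roughly 0.15 to 0.17, against an effect of 0.69. At about four standard errors, CRP should comfortably pass the screen and stay in the model. Stepwise selection might drop a weak confounder or slightly inflate the estimate, but a listed variable strong enough to shift it substantially would probably be retained.

I therefore expect an adjusted hazard ratio near 2 in both sets, with rough 95% confidence intervals of 1.5 to 2.7 in the exploratory set and 1.4 to 2.8 in the validation set. These would be somewhat wider if high CRP is uncommon or closely tied to severity. The two estimates will differ by chance, but the association should validate.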